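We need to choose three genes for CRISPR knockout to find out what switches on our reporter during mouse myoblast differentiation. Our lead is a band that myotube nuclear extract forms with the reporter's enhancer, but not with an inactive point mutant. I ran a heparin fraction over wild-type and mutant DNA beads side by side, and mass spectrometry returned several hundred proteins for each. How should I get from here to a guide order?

Most proteins in a DNA-bead eluate are nonspecific binders, and a real factor can appear on mutant beads too. Subtracting your lists could therefore remove the right gene while leaving many wrong ones. Repeat the capture before ordering guides.

Split fresh active fraction, in gel-shift salt with titrated poly(dI-dC), between equally loaded mutant and wild-type beads. After an hour in the cold, transfer each supernatant to fresh beads of the opposite type and incubate again. Both halves lose sticky proteins in round one, while the half headed for mutant beads also loses the factor.

The approach has not been widely tested, so follow it by gel shift. The first mutant beads must leave the activity in solution, and only the final wild-type eluate should shift the probe. Wash the second beads alike, elute with salt steps, and analyze the active fraction beside its control.

Rank enriched proteins by spectral counts and distinct peptides. Translate the best in vitro and test them alone and combined. Target the genes whose products recreate the band and whose antibodies supershift the native complex.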